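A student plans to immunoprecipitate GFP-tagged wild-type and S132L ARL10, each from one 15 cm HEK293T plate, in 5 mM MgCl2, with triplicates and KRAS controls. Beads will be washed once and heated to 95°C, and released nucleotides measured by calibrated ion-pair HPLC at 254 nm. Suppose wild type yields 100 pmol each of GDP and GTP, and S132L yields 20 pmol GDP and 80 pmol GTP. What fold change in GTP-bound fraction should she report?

A small GTPase holds one guanine nucleotide per molecule, and magnesium helps keep it bound during immunoprecipitation and a brief wash. Heating unfolds the protein and releases the nucleotide, and ion-pair HPLC separates GDP from GTP so that each can be measured against standards. The GTP-bound fraction is GTP/(GDP + GTP). Because both amounts come from the same beads, the quantity of protein recovered cancels out.

The mutant gives half as much total nucleotide as wild type, which could simply reflect lower expression or recovery. That would matter if its peaks fell near the detection limit, making it look nucleotide-free or its ratio unreliable. However, UV detection on an ordinary HPLC reaches roughly a few picomoles of guanine nucleotide. Even the smallest amount here, 20 pmol of GDP, is comfortably above that, and both mutant nucleotides have been measured, so the comparison holds.

For wild type, the fraction is 100/(100 + 100) = 0.50. For S132L, it is 80/(20 + 80) = 0.80. The fold change is therefore 0.80/0.50 = 1.6.

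**She should report a 1.6-fold increase in the GTP-bound fraction, from 50% in wild type to 80% in S132L.** She should calculate the fraction for each replicate and give the mean and spread for each protein, with the KRAS controls alongside.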